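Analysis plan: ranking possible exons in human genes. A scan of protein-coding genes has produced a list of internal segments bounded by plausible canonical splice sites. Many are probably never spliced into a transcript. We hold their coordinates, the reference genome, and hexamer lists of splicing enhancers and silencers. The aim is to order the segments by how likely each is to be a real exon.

Each candidate will be scored against its own flanking introns. Real exons tend to carry more enhancers and fewer silencers than their surroundings, whereas most pseudo-exons blend in, so exon-only counts overrate segments in uniformly favorable regions. For each motif list, we will calculate (De − Di) / max(De, Di). De is the fraction of candidate positions covered by motifs, and Di is that fraction across 100 intronic nucleotides per side, with splice signals excluded from both. Positive enhancer scores and negative silencer scores will raise a candidate's rank. We expect silencers to benefit most.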